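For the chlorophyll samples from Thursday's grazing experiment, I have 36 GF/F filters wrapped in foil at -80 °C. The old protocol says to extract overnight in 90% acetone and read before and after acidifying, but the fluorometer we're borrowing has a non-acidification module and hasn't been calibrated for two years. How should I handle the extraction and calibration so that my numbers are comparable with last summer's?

Keep last summer's extraction exactly, use the non-acidification module, and calibrate it before thawing any samples. The filters will keep for weeks at -80 °C while you get a standard.

- Extract in the same volume of 90% acetone, for the same time and at the same temperature as before. If those weren't recorded, 5 to 10 mL for 24 hours at -20 °C in the dark is typical. Include three blank filters.
- Calibrate with pure chlorophyll a in 90% acetone, either certified or checked on a spectrophotometer. Concentration in mg/L is the absorbance at 664 nm minus that at 750 nm, multiplied by 11.4, for a 1 cm cell.
- Run a solvent blank and five dilutions spanning your extracts, roughly 2 to 200 µg/L. Read a solid secondary standard too, if available, to track drift.
- Bring extracts to room temperature in the dark, mix, remove the filters, centrifuge, and read in dim light. Dilute anything above the linear range. Don't acidify, because the usual equations don't apply to these optics.
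- Multiply the blank-corrected extract concentration by extract volume over volume filtered, and by any dilution factor.

Your results correspond to last summer's pheopigment-corrected chlorophyll a, and the two methods usually agree well. The main exception is water rich in chlorophyll b, from green algae or prasinophytes, where acidification underestimates chlorophyll a and overestimates pheopigments. You won't get pheopigment values this time.

To measure any offset, find an acidification module or instrument, calibrate it with the same standard, and read 10 to 12 extracts both ways, acidifying last. If that's impossible, report the method change and be cautious about small differences between years. Grazing rates depend on ratios within an experiment, so a constant proportional bias cancels.

Read initial and final filters in one session, and try a spare filter first to check that you're on scale.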